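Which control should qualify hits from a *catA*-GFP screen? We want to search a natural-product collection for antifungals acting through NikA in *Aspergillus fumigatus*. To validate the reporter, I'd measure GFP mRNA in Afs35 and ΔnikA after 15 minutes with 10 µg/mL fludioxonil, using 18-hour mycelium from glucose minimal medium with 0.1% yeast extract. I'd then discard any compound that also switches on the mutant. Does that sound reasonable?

That filter could throw out fludioxonil itself. Despite its resistance, ΔnikA partly turns on native *catA* at 10 µg/mL, whereas 0.1 and 1 µg/mL induce it only in wild type. Validate with all three concentrations plus vehicle in both strains, checking that reporter RNA tracks the native transcript. Your natural products may or may not share this behavior, so retest hits in both strains at full, tenfold-diluted and hundredfold-diluted strength, including later time points. Keep compounds that leave the mutant silent at a dose that still activates wild type.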